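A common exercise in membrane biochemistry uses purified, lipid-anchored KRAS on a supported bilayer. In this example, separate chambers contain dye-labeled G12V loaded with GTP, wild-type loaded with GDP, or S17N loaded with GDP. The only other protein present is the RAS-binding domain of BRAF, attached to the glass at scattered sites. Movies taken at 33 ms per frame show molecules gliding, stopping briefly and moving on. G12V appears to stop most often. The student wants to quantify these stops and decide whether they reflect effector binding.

Begin by listing every partner that could hold each variant still. Pauses report binding to any slow partner, upstream or downstream. In EGF-stimulated cells, inactive S17N can pause more than oncogenic KRAS, probably because it clings to the frequently trapped exchange factor SOS1. Findings differ between laboratories, so check this by tracking SOS1 if you move into cells.

These chambers contain no exchange factor. The only partner is the anchored effector domain, so the usual reading applies: pausing above background reflects effector binding, and S17N is a reasonable negative control. Proceed as follows.

1. Image below one molecule/µm², using the same effector density and timing for every variant. Include a chamber without effector to measure stops caused by bilayer defects.
2. Keep tracks of at least ten frames. Score a pause when a molecule remains within a 50 nm radius for at least five frames, after checking these settings against your localization precision.
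3. Divide total paused time by total tracked time. Report this fraction together with event frequency and zone size.
4. Calculate the immobile fraction separately. Count molecules whose diffusion coefficient over 200 ms falls below the 95th percentile for fluorophores fixed on glass.
5. Compare each variant with GDP-loaded wild-type and with its own effector-free background. Confirm nucleotide loading by pull-down.

As a rough guide, the expected trapped fraction is Σ pᵢfᵢ, where pᵢ is the share of time spent in a state and fᵢ is that state's trapped fraction. Here the sum has only two terms, one for free KRAS and one for effector-bound KRAS, so it rises with effector occupancy. If the excess pausing of G12V disappears without the BRAF domain, report it as effector binding by active KRAS.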